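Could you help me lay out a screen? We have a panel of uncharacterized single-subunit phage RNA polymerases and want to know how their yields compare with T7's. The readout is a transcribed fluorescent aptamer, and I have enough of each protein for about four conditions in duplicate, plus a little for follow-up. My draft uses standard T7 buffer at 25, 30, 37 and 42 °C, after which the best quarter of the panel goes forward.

A newly mined phage polymerase can have a sharp activity maximum near pH 6.5 and show only about a half to a sixth of that output in T7 buffer. All four of your temperatures would share that handicap, and lowering the pH to 7.0 might barely relieve it.

I would spend your four conditions on pH 6.0, 6.5, 7.5 and 8.0, all at 37 °C unless a phage comes from somewhere cold. If protein runs short, keep 6.5 and 7.5. Buffer the lower pair with 40 mM MES and the upper pair with HEPES, checking the assembled mixtures when warm. Give each enzyme a consensus promoter from its own genome, and treat T7 identically.

Read everything after dilution into a shared neutral dye buffer. Rank by maximum net fluorescence over T7's maximum. Use your reserve to scan weak positives across pH 6–9 in 0.5 increments before eliminating them, then verify the leaders by full-length RNA mass at your target size.

This advice rests on little evidence, so let your own 6.5 wells decide.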